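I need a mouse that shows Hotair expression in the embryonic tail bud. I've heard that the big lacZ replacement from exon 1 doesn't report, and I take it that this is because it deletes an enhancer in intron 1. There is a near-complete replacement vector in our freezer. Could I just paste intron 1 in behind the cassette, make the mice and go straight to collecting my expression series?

Putting the intron back is what most people would try first, and it would save me some cloning. But when I list what separates the two known alleles, my enhancer turns out to be a guess. The failing one replaces 2.3 kb from exon 1, and the working one replaces 0.43 kb from exon 2. They differ in deletion size, intron 1, the lacZ junction and the distance from promoter to cassette, all at once.

Lost regulatory sequence is one possibility. So is disturbed splicing, or a fault in that particular construct, such as a poorly translated junction. My patched vector could leave the real problem untouched. Seeing altered tail vertebrae wouldn't reassure me either, since both alleles give that phenotype.

So what does the job need? First, I'll ask whether the exon 2 line is available, and check its breakpoints and staining record. If I have to build it, I'll reproduce everything: the 0.43 kb replacement, exon 1 and intron 1 in their native positions, and the same cassette and junction. That package is known to report in embryos.

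Next, for a newly built line, I'll cross carriers to wild types and collect at about day 12.5. I'll stain heterozygotes with their wild-type littermates to judge background, and add embryos from a reliable lacZ line to test my reagents. Adult organs would be no shortcut, because the major ones don't stain even with the good allele.

In parallel, I'll run Hotair in situ hybridization on embryos of that age. I expect RNA and stain together in the tail bud and genital tubercle. If the RNA and controls look right but the blue is missing or elsewhere, I'll go back to my allele. If they agree, I'll start the series, with an RNA comparison at each added stage.

The old vector stays in the freezer, and I'm using the full exon 2 design.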